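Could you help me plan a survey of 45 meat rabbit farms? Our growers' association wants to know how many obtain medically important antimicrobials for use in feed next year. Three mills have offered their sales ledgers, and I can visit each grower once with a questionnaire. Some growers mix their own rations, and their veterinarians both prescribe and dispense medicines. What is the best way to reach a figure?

A quick tally could put buyers among the farms that obtained nothing, even if ledgers and questionnaires match perfectly. Premix dispensed by a veterinarian never enters a mill ledger. Among Québec dairy herds, one-off interviews miss such buyers as well, for unknown reasons. That hasn't been established for rabbits, so build a check into your survey.

Above all, arrange access to prescriptions and premix sales at every practice your growers use. Include paper prescriptions and any carried over from the previous year that remain valid.

Make a table with one row per farm and columns for prescription, mill delivery, veterinary sale and reported use, restricted to medically important drugs. Count a farm if any of the last three columns is positive, even without a matching prescription. Put unfilled prescriptions on a separate list.

If the clinic records reveal extra buyers, add them and keep collecting those records. If complete records reveal none, veterinary sales haven't biased that year's count. If access is refused, give the association your figure as "at least this many farms."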